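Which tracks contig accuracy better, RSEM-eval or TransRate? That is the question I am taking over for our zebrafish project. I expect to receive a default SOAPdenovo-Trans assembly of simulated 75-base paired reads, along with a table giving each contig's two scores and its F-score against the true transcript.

One overall correlation won't settle this. In such assemblies, even accurate contigs get bottom scores, and removing the bottom group can reverse the winner.

I'll plot scores against accuracy to locate that group, first trying TransRate's minimum and RSEM-eval at or below zero. Then I'll compute both Spearman correlations on everything, and again without contigs flagged by either tool. Both versions go in my report, since the filtered one selects on the scores being tested. If the ranking or gap changes, I'll conclude that the comparison depends on those contigs.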